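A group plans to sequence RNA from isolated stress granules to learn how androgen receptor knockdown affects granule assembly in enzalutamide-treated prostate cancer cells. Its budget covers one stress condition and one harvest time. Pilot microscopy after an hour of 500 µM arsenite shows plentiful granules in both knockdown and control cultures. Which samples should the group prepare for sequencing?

Let granules form when stress S exceeds a threshold T, which enzalutamide lowers to E. Drug-dependent assembly then requires E < S < T, typically near 20 µM arsenite. Knockdown adds a lag, so counts differ only until the slower cells catch up. Above roughly 100 µM the difference vanishes, making the pilot uninformative.

Therefore, pretreat with 10 µM enzalutamide for 24 hours and find the lowest arsenite dose giving granules only in combination. Image both cultures at 30, 60 and 75 minutes, since this window is only provisionally established. Harvest where they differ most, probably at 30–60 minutes.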